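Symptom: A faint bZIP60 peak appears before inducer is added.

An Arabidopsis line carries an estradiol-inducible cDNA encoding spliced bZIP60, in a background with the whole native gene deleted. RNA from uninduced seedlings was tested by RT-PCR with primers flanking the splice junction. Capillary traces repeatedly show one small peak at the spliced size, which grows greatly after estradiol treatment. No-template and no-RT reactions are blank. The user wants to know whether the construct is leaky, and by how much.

Explanation: A spliced-size bZIP60 peak can arise from spliced RNA or as a PCR by-product of unspliced template, probably through the double hairpin at the splice site. The second source matters when a trace of splicing is sought amid abundant unspliced transcript. In that setting, genomic DNA must be amplified alongside the samples and its signal subtracted.

These seedlings have no native gene, and the transgene already lacks the intron. They contain no unspliced template to generate the by-product. Read the peak in the usual way, as transgene expression.

Procedure:

1. Check the blanks for each batch. An empty no-template reaction argues against reagent contamination. An empty no-RT reaction matters particularly here, because carried-over transgene DNA would give the same product as its RNA.

2. Run a dilution series of the cDNA and choose inputs at which peak area is proportional to template. Induced samples will probably need much more dilution than uninduced ones.

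3. Measure at least three independent seedling batches under each condition, using the same primers, polymerase and cycle number.

4. Multiply each area by its dilution factor, then divide by the dilution-corrected signal of a stable reference transcript from the same cDNA. Call this normalised value E.

5. Calculate leakiness as 100 × E(uninduced) / E(induced), and report its mean and spread.

6. If absolute amounts are needed, process serial dilutions of in vitro transcribed spliced RNA like the samples. Copies per microgram equal N × D / m, where N is the interpolated copy number, D is the cDNA dilution factor and m is micrograms of input RNA.

Do not subtract a genomic DNA signal. DNA from this line gives a true spliced-size product, while wild-type DNA introduces a template that the samples lack.

Interpretation: A repeatable, RT-dependent peak above baseline noise means that the construct is leaky. It says nothing about IRE1, since this transcript needs no splicing.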